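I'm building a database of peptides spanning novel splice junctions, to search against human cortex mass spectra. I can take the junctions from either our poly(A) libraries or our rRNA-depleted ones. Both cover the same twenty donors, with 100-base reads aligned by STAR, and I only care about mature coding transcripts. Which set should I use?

The sets differ in how much repeated sequence the aligner has to place. Given two similar copies close together, it can explain away a mismatch by jumping from one to the other, turning a continuous read into a spliced one.

Depleted libraries retain intronic RNA, which is rich in such copies. They would give you more peptides that don't exist, and more chances of false spectral matches.

Use the poly(A) set, and screen it anyway. In cortex, expect probable repeat-induced junctions in about 1% of STAR's spliced alignments with poly(A) selection, and five to eight times that with depletion. Canonical motifs, long overhangs and recurrence among donors won't exclude them. Run EASTR on every sample to test whether each junction's flanks resemble each other and occur repeatedly in the genome. Remove the flagged alignments, and only then assemble and translate.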